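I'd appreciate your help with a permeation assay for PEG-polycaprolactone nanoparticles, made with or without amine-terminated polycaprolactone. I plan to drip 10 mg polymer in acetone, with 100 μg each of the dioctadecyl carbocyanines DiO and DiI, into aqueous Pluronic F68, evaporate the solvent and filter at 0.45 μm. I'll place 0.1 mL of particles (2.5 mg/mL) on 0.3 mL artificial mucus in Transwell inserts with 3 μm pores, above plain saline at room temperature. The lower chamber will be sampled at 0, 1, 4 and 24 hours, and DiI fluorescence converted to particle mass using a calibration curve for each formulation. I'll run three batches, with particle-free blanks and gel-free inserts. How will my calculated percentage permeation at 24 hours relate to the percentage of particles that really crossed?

Your calculation assumes that a particle in the receiver is as bright as one in the standards, and that DiI travels only with particles. Dye escape is the obvious worry, especially as released dye could brighten once relieved of self-quenching. But two octadecyl chains make DiI practically insoluble in saline, and the residual Pluronic is a poor carrier at room temperature. Appreciable transfer would need a sink, such as emulsified lipid in the mucus, that also crossed the membrane. If your recipe contains egg yolk or similar lipid, compare the receiver's DiO-to-DiI FRET ratio with the stock's, since blanks and gel-free inserts would miss this.

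Quenching and filtration losses also differ between formulations, but they cancel when each curve comes from the same filtered batch you apply. Mucin reaching the receiver is absent from saline standards, but it should mostly add a small background, which your particle-free blanks capture.

I would expect your 24-hour percentage to approximate the percentage that really crossed into the receiver, without substantial inflation from free dye. Excite DiI directly, stay within the linear range, and correct for earlier withdrawals. The gel-free inserts will show how much the membrane and plastic hold back, particularly for the aminated particles.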